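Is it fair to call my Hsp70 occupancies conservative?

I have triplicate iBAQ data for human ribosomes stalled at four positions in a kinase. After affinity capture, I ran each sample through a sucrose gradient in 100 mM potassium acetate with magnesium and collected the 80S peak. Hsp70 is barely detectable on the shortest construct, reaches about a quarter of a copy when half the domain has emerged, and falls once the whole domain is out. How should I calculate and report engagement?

The detail that matters is that you collected the 80S peak. Those particles have both subunits, so the interface between them is covered.

Calling residual Hsp70 conservative is risky when a harsh wash has removed the 40S and left the chain on a bare 60S. Interface proteins such as eL24 may then behave like chaperone substrates, and the measured occupancy can exceed the true binding to the chain. Your particles lack that exposed surface, so the standard analysis applies.

1. In each replicate, average the iBAQ values of the large-subunit proteins. Use the same set of reliably detected proteins for every sample.

2. Divide the Hsp70 iBAQ by that average to obtain approximate copies per ribosome. Take care not to count peptides shared between Hsp70 family members twice.

3. Do the same for the kinase, basing its iBAQ on the portion that each construct actually translates. A value near one lets you read copies per ribosome as roughly copies per chain.

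4. Plot occupancy against chain length, showing all three replicates. Use the shortest construct as a baseline for anything recovered by the tag, beads or ribosome alone.

5. Report the rise above that baseline as length-dependent Hsp70 association. A peak at the incomplete domain fits binding sites that emerge and are later buried by folding.

It is reasonable to say that these values probably underestimate the association present before purification, because Hsp70 can dissociate during capture and centrifugation. Do not apply a correction factor, since you have not measured that loss, and remember that iBAQ gives only approximate stoichiometry. Also state that the chains were stalled, which gives them longer to fold and bind partners than they would have during normal elongation. With those ordinary qualifications, your reading is sound.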